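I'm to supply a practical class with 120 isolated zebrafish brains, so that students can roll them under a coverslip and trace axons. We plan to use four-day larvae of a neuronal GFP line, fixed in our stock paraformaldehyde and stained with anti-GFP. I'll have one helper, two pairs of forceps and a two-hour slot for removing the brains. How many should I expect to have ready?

The output here depends on handling specimens one at a time. Work like that grows with every specimen added, whereas a treatment in solution acts on the whole tube at once. Which route is open can depend on how the material was preserved, well before the handling starts.

At about five minutes a brain, two of us would manage 48 at best, leaving most of the class without one. I can't count on rescuing the remainder with an enzyme, because paraformaldehyde cross-links proteins and probably makes connective tissue harder to digest.

I should therefore change the fixative. Zebrafish larvae fixed in 2% trichloroacetic acid and briefly treated with collagenase break up on swirling and release intact brains in bulk. I'll make the acid up in PBS with 1% Triton X-100, fix for several hours at room temperature, wash, and give 10–20 minutes in 1 mg/mL collagenase in PBS, washing it out as soon as the bodies start to separate. Recovery hasn't been quantified, so I'll count intact brains from a small batch before deciding how many larvae to raise. Bright-field anatomy will be indistinct and some antigens fare badly, so the students will trace by fluorescence, using anti-GFP at a starting dilution of 1:1,000.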